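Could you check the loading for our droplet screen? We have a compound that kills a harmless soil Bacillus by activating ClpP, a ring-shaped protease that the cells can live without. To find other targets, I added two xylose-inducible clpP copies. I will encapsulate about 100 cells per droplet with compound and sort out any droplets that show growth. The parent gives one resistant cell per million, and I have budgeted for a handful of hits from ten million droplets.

Budget for about 1,000 hits, which is 10⁹ cells times the parent's frequency. Extra copies may remove none of this background, because one missense allele can produce subunits that assemble badly and trap normal ClpP in inactive complexes.

Before sorting, immunoblot both strains with and without xylose, each with and without compound, and estimate each locus's share during exposure. A drug-induced native copy can swamp the others, so expect strong resistance when it mutates and weaker resistance when they do. Evidence for this is narrow, so run a small pilot and sequence each copy in the hits.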